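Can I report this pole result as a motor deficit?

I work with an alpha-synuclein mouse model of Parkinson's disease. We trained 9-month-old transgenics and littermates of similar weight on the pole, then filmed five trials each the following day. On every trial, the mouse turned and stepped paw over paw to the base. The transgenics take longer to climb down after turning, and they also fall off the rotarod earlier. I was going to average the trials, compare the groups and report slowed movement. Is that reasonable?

Best answer: Yes, go ahead.

Pole times become misleading when an impaired animal can finish early, perhaps by sliding, braking badly or hurrying off the height. BACHD mice can get down ahead of controls from 2 to 12 months of age, and young N171-82Q mice can too, even though both have rotarod deficits. That is why a time has to be read with the errors, and with the model, age and task in mind.

You say that every descent was stepped all the way to the base. No slides or falls are shortening either group's times, so you are comparing the same movement in both. Your mutants are also the slower group, as is commonly reported for parkinsonian mice, and the rotarod agrees. The ordinary analysis applies:

1. Average the five trials for each mouse, keeping starting latency, turning time and descent time in separate columns. Your sample size is the number of mice.
2. Plot the individual means by genotype, marking sex if you used both.
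3. Compare genotypes with a two-sided Welch's t-test, taking logarithms first if the times are strongly skewed. With both sexes, use a linear model that includes sex.
4. Report the difference with its 95% confidence interval, and put the rotarod comparison beside it.
5. State in the methods that weights were similar and that neither group slid or fell, so readers know what the times represent.

If the interval supports longer times, describe the result as slower controlled descent, consistent with a motor deficit. You do not need a second analysis restricted to controlled descents, because it would contain exactly the same trials.

Pole findings are not uniform across labs, so limit the claim to this line at this age. If you change the pole or test another age, check a small pilot on video before assuming the same direction.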